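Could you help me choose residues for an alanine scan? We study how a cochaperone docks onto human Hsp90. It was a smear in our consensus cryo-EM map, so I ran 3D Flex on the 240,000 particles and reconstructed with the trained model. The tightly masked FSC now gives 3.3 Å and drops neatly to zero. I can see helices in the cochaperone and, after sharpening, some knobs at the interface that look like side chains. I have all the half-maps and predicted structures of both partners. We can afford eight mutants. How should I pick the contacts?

Your choice depends on whether those knobs are real, and the masked curve cannot settle that. Both half-maps were made with the same deformation model, which can give them matching noise. A tight mask conceals this when the noise is mostly in the solvent. Noise substitution only corrects for masking effects.

First, run a conventional gold-standard focused refinement of the same particles. For each reconstruction, correlate the unfiltered half-maps with no mask, then with one common tight mask. Per shell, FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), with F₁ and F₂ the Fourier coefficients of the halves.

The deciding step is to follow the unmasked curves right out to Nyquist. They should fall and stay near zero. A late plateau, bump or rise in the Flex curve alone suggests overfitting, so record where it starts. If both curves have it, look for something shared, such as duplicate particles. Also compare density and local resolution between maps, for Hsp90 and the cochaperone separately.

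If the curve is clean and the density is better, refine against the Flex map to its local resolution. Choose contacts only where side chains are convincingly resolved, since passing this check does not prove the map unbiased.

If the curve is suspect, disregard detail at or finer than the onset. Provided the cochaperone is resolved at clearly coarser resolution, low-pass filter to that resolution or slightly coarser and fit the prediction with distance restraints. Refine the whole complex against the focused map with reference restraints. Confirm that the helices sit in the filtered density, calculate model-map FSC against the focused map, and report both half-map curves and each region's source.

In that second case, you have located a binding surface but no individual contacts. Spread your eight mutants over its conserved, exposed residues and treat each as a hypothesis.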